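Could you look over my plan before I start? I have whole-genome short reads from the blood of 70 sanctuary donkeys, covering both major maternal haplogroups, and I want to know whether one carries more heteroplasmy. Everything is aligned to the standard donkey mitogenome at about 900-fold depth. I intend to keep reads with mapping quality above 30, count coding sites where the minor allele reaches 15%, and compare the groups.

Remap before you count. The haplogroup farther from the standard sequence can show substantially more apparent heteroplasmy simply because of that distance, and your depth and cutoffs will not prevent it.

Use your existing alignments to place each donkey on a coding-region tree. Pick a complete, clean mitogenome near the root of each haplogroup, and align every animal to both separately with identical settings. If each group has more mixed sites on the other's sequence, you are seeing reference bias. Base all counts, exclusions and comparisons on each donkey's own haplogroup reference.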